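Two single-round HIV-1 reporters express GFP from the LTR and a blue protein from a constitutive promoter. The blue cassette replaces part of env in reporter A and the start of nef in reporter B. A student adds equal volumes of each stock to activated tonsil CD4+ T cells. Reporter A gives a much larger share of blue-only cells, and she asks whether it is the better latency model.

**What else could explain A's silence?** Its cassette lies between the tat/rev coding exons, where it can deplete Tat and Rev and mimic latency.

**Which layout should she choose?** She should choose B's, downstream of both second exons, despite losing Nef. Findings vary among labs, so she should check each reporter's tat/rev RNA against its parent's.

**Do equal volumes make the comparison fair?** No, because titers differ and latency drops as inoculum rises. She should titrate both and compare double-positive cells divided by all blue cells at matched total infection.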